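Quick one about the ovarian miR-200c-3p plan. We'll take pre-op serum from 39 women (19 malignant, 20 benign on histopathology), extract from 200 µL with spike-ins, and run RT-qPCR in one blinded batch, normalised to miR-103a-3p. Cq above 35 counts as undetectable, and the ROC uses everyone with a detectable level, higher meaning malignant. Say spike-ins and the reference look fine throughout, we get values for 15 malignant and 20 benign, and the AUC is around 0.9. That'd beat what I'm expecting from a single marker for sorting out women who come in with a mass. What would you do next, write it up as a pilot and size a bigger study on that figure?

Before using that figure, look at who is missing from the ROC. All 20 benign samples are in, but four of the 19 cancers are out. A few samples lost at random to failed extractions would mostly cost precision. Here the spike-ins and reference are fine, so those four are valid results from women with very little circulating miR-200c-3p. Since higher means malignant, they look more benign than the benign cases, and the test would miss them in clinic.

We can estimate how much that matters. The AUC is the fraction of malignant–benign pairs in which the cancer has the higher value. Your 0.9 comes from 15 × 20 = 300 pairs, of which about 270 are correctly ordered. Restoring the four cancers at the bottom of the ranking adds 80 pairs, all wrongly ordered. That gives 270/380, or about 0.71, with a rough 95% interval of 0.55 to 0.87. At any cutoff that requires a detectable level, sensitivity cannot exceed 15/19, or 79%, which is a serious limitation for triaging a mass.

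The 0.9 describes only women with a detectable marker, whereas you want a test for everyone who comes in. Sizing on it would leave the larger study badly underpowered for the performance you can actually expect.

I would change the analysis plan now so that technically valid non-detects are ranked lowest, and report detection rates by group. It would also be useful to look at the histotype and stage of the four, treating any pattern as exploratory.

So yes, write it up as a pilot, but with all 39 women and an AUC of about 0.71 as the main result. If that still justifies a bigger study, perhaps testing what it adds to CA-125, size it on roughly 0.7 and allow for the wide uncertainty.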